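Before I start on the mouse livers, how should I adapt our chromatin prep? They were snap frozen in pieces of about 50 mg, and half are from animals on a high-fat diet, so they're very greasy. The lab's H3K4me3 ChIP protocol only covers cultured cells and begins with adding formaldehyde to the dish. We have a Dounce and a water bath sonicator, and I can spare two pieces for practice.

Fix the tissue as it thaws, then isolate nuclei to remove the fat.

1. Crush each piece on dry ice and rotate in 1% formaldehyde in PBS for 10 minutes at room temperature.
2. Quench with 125 mM glycine and wash twice in cold PBS.
3. Dounce in cold hypotonic buffer with 0.5% NP-40 and protease inhibitors, then strain at 70 µm.
4. Spin at 1,000 g for five minutes, remove the fat, and transfer the pellet to a clean tube. Repeat for both diets.
5. Join your protocol at nuclear lysis, using 5 to 10 µg chromatin per IP.

Practice on one piece per diet, sonicating for 10, 20 and 30 cycles (30 seconds on, 30 off) and aiming for 200 to 500 bp after decrosslinking. An ordinary cleaning bath probably won't manage that, so use MNase instead.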